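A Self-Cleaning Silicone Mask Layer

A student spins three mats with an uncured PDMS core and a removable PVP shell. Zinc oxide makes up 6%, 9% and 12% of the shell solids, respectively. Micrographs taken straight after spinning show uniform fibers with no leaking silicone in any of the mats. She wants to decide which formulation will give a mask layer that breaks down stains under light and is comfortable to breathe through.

Images of freshly spun fibers show the shape imposed by the shell, regardless of the core's condition. All three mats could therefore become nearly airtight films once cured and washed, even with only about 1 wt% ZnO remaining. The student should form the silicone network first. She should spin without particles, cure for 24 hours at 100 °C and rinse three times with ethanol. Only then should she graft ZnO from isopropanol (0.1–0.35 mg/mL), using 365 nm light at 5 mW/cm² for two hours. Airflow through the rinsed, dried membrane decides its suitability.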